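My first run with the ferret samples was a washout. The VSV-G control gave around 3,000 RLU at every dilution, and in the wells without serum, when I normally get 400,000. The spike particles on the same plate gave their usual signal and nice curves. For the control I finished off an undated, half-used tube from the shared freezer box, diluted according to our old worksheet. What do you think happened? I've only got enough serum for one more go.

That tube of VSV-G had most likely lost its activity through repeated thawing or poor storage. The signal was just as low without serum, so the ferret samples aren't responsible, and the normal spike curves clear the cells, substrate and reader. The other possibility is that the tube was a weaker lot or already diluted, so the worksheet dilution was wrong for it. Compare your 3,000 RLU with cells-only wells to see whether there was any infection at all.

Either way, retire that tube and do a run without any ferret serum first. Take an untouched aliquot from a dated lot and titrate it in triplicate over about eight threefold dilutions, with cells-only wells and your working spike particles alongside. Choose a dilution in the linear range that gives roughly your usual 400,000 RLU, and check the worksheet's arithmetic against it. If that aliquot is weak too, get a new lot and check the freezer's history. Reserve enough aliquots of whichever lot works, so that the real run uses particles with the same thaw history.

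Ferret serum can nonspecifically inhibit even good VSV-G lentiviral particles, so try some spare naive serum before committing your samples. If it inhibits, or you have none, use a control bearing RdPro (a modified RD114 envelope), which is likelier to stay flat but needs checking too.

You may not need to repeat everything. If the spike wells met their usual criteria, those curves are probably fine and only lack their specificity check. If your procedure allows a separate control run, test the sera against the control alone, in duplicate at the three or four most concentrated dilutions, where nonspecific inhibition would show. That could leave you some serum in reserve. If both must share a plate, repeat the full layout once the new stock has passed, keeping the sera frozen until then.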